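A parasitologist would naturally assume that washing out hydroxyurea lets a liver fluke's stem cells divide again. Yet after a week at a high dose, dividing cells stay scarce for days, possibly because they have died. Insist that a stem-cell gene must rebound, and you may discard a real one.

Now take reserpine, used to block bacterial drug pumps. At the customary dose it slows the growth of Mycoplasma hyopneumoniae by itself, which can look like restored antibiotic sensitivity. Both tools impair the living system that has to deliver the answer.

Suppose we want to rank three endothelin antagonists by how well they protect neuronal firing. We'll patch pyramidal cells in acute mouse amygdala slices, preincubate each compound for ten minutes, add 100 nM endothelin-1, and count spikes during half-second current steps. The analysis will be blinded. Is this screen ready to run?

Once more, a heavy dose bathes everything, and a disabled preparation could pose as an inhibited one. Our spikes, like the bacterial growth or the fluke's transcripts, can vanish for the wrong reason. At 1 nM or more, the slice's vessels constrict and recordings fail, probably because the tissue shifts. Our winning antagonist might simply be the best at protecting vessels.

We must first bring endothelin-1 below the vascular threshold, since total silence tells us nothing certain about neuronal receptors. Start at 200 pM, where firing is only partly reduced. Confirm that a nearby vessel keeps its width and that series resistance stays within 15% for 30 minutes. Then run the screen, testing each antagonist alone as well.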